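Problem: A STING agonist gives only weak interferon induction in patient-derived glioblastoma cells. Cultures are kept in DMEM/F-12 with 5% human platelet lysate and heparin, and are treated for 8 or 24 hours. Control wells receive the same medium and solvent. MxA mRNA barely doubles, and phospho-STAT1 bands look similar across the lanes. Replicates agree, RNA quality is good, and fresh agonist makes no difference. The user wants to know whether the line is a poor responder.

Move a culture into heparin-free 10% fetal bovine serum (FBS) and compare its unstimulated baseline with cells kept in lysate. Platelet lysate can activate IRF3, IFN-β and MxA by itself, so the controls may already be stimulated, leaving little apparent induction. Cutting it to 2.5% is not a dependable fix.

1. Allow two or three passages initially, since the recovery time is unknown.
2. Seed FBS, FBS plus heparin, and lysate cultures equally, and harvest three independent sets at 8 and 24 hours.
3. Blot phospho-STAT1, total STAT1 and a loading control. Calculate IFN-β and MxA as 2^(−ΔΔCt), always against the FBS vehicle. Separate calibrators would conceal the shift.
4. Confirm that added interferon raises phospho-STAT1 and MxA, and that transfected poly(I:C) induces IFN-β.
5. When the baseline is low and stable, bank the cells and repeat the agonist in one FBS lot. If it stays high, adapt for longer or obtain stock never exposed to lysate.

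This effect has been little tested across lines. If both media give equally low baselines and similar responses, keep the lysate and examine the STING pathway itself.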